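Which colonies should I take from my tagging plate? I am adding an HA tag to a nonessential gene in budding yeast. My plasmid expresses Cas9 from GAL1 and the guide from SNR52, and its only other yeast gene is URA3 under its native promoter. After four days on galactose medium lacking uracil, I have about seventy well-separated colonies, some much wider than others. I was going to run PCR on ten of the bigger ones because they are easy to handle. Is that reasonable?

Yes, go ahead. Big colonies are a poor choice when a plasmid contains two GAL1 promoters, because the copies can recombine and give fast-growing cells that often lack the edit. Your guide runs from SNR52, so your plasmid has just one GAL1 copy and cannot rearrange that way. Single-copy plasmids can also give mixed colony sizes, but that variation is not known to predict editing and gives you no reason to favor small ones. Take your ten convenient colonies, amplify with primers outside the donor arms, and sequence the clean positives.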